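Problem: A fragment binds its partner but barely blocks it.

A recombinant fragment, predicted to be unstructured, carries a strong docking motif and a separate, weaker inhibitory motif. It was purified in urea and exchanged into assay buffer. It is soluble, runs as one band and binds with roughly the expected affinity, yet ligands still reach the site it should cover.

The usual response is to recheck affinity and clear the preparation, but the docking motif can sustain binding while the inhibitory site stays mostly empty. Local structure may be needed to engage both motifs, and buffer exchange may not bring it back.

Purify a small batch cold, without urea, guanidine or heat. Compare both batches by displacement of a fluorescent probe specific for the inhibitory site, and check intact mass to exclude truncation. If native material competes far better despite similar overall affinity, switch to native purification. This fault is sparsely documented, so let that comparison decide.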